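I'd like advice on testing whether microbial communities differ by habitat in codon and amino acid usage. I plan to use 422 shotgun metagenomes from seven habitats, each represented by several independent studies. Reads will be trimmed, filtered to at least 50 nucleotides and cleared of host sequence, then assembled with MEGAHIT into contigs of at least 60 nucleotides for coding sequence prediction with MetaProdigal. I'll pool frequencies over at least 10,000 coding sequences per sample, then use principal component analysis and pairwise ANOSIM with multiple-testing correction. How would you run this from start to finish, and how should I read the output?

Counting depth is ample. Ten thousand coding sequences of roughly 100 to 200 codons supply one to two million codons, so a codon at 2% frequency has a counting error near 0.01 percentage points. Even with clustering within genes, this is far below the shifts of tenths of a point or more expected from differing community composition.

Assembly and gene prediction could bias recovery. A 60-nucleotide contig holds at most 20 codons and gives little evidence of reading frame, and complex communities assemble less completely. However, pooling weights sequences by length: even if a fifth of predictions were that short and the rest averaged 150 codons, they would supply only about 3% of the counts. A uniform pipeline is therefore unlikely to create strong habitat separation. Repeating the analysis on contigs above 500 nucleotides would check this.

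Independent studies could run out sooner than sequence. With 21 habitat pairs, the Bonferroni threshold is about 0.0024. Permuting whole studies gives a minimum p of 0.1 for three against three, and about 0.002 for six against six. This limits significance across studies, although effect sizes remain informative.

The plan can proceed with identical trimming, host removal and assembly settings, followed by Prodigal in metagenomic mode. Count in-frame codons, exclude stops and ambiguous bases, and calculate amino acid frequencies and within-family synonymous codon frequencies separately. Run PCA on each, colouring by habitat, study and GC content, then run ANOSIM on the full distance matrices with at least 9,999 permutations, repeating it on study averages.

Habitats will probably separate with some overlap, and the first axis will probably track GC content. ANOSIM R near zero means little separation, while values above roughly 0.5 indicate clear differences, provided dispersions are comparable. Separation shared across studies supports habitat-associated usage in the assembled community, which may reflect taxonomy and GC content without demonstrating adaptation.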